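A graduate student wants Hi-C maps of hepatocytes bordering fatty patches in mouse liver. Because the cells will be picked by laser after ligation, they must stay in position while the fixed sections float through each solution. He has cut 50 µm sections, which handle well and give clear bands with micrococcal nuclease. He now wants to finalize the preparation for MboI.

1. How do Hi-C contacts arise? MboI cuts crosslinked chromatin and neighboring ends are ligated. His bands cannot predict that cutting, because micrococcal nuclease digests thick sections where MboI performs poorly.

2. What should he change? He should section at 8–10 µm. Evidence for this cutoff is narrow, so he should compare several thicknesses on a gel after MboI digestion.

3. Will such thin sections survive? Yes, liver fixed in 1% paraformaldehyde for 4 h at 17°C withstands even permeabilization in 1.2% SDS at 65°C for an hour.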